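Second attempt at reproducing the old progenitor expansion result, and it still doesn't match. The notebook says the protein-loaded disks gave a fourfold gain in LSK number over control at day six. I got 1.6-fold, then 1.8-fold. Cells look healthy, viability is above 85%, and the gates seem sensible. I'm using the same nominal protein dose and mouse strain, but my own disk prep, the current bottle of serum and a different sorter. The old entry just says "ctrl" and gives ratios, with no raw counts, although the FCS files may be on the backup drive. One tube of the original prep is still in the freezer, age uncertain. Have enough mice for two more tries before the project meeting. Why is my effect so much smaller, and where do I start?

My best bet is that your control differs from the old one, so start with the backup drive. Two similar results suggest a systematic difference.

- The old "ctrl" may have been buffer, while yours may be empty disks. Empty apoA-I/phospholipid disks can themselves raise total and LSK numbers in cultures with serum and SCF, so a buffer comparison credits the protein with the carrier's share too. That share may vary with your conditions, so run both, matching the disks for lipid and apoA-I.
- Your serum may support more background growth, shrinking the ratio. Compare it with the old lot, or another if that's gone.
- Your disks may carry less active protein at the same nominal dose. Check loading by gel filtration and SDS-PAGE, and activity by reporter assay if available.
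- Sorting or gating may differ. Apply one gating strategy to both sets of FCS files, remembering that absolute counts need beads or recorded volumes.

Use the first try to compare buffer, empty disks, your prep at 0.3, 1 and 3 times the dose, and the frozen prep, in two sera. Triplicates of 500 to 1,000 cells from one pooled sort should do, with counting beads on day six. If your prep gives about fourfold over buffer but 1.7-fold over empty disks, both results may be right. If the old prep wins, suspect yours, but failure tells you little given its age.

Save the second try for confirming the lead. If nothing restores fourfold, present your 1.6 to 1.8-fold with raw counts and defined controls, since the original may have been an overestimate.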